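When does a negative result merely reflect the definition of a positive? In mammary cell culture, progenitors are often counted by the visible organoids they form. Some make only tiny clones, which come to light when seemingly empty wells are replated. Repeating the visual count just repeats the omission.

Decontamination testers face something comparable. They recognise disease-associated prion protein by its survival and shrinkage after digestion. Dried on steel, it can persist without shrinking, possibly because its cutting sites are sheltered. In both fields, a standard drawn from typical examples consistently overlooks another kind.

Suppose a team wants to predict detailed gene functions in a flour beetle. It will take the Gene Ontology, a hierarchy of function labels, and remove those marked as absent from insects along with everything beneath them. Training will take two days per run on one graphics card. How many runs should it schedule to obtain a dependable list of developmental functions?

The labels face a pass-or-fail rule before training, and repetition cannot recover what a rule always excludes. Any real insect process filed under a vertebrate-centred heading would be the tiny clone or the unshrunken protein. All runs could agree, and all omit it.

This happens in plants, where a label used for root cell identity sits below one marked as non-plant. Whether insects suffer likewise needs checking. Before booking any runs, the team should list experimentally supported insect labels that its rule removes, and read the evidence for them.

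If valid labels appear, it should build the vocabulary upward, starting with experimental annotations from all insects, adding insect-only terms, and including their ancestors. Each conflict with a taxon restriction gets an individual decision. Predictions outside the set should be replaced by their most specific allowed ancestors along each path. Only with that vocabulary settled should pilot runs set the number of repeats.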